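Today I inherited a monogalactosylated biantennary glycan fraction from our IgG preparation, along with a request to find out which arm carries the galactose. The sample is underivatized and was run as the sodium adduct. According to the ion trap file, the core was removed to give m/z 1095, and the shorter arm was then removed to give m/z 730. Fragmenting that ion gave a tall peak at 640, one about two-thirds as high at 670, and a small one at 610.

Most people would take the tallest peak, the 90 Da loss, and call the linkage 1→3. I need it to be five times each of the other losses for that, and it is only 1.5 times the 60 Da loss. The short arm came off last here, and removing a 3-arm last changes the 1→6 pattern of 60, 90 and 120 Da losses to about 4:6:1. My provisional answer is therefore the 6-arm, with no mixture required. I will restart from the intact glycan, remove the core last, and look for about 5:3.5:1.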